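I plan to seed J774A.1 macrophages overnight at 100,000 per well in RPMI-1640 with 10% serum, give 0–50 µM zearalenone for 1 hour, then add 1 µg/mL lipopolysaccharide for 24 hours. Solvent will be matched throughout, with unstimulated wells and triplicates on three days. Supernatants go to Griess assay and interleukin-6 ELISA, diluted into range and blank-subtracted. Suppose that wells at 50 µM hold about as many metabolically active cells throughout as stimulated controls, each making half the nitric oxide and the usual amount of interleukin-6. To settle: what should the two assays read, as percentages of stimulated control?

Both assays measure what accumulates in the medium, so each signal depends on the number of producing cells and their output over 24 hours. Loss of cells or slower proliferation at 50 µM zearalenone would lower both readings independently of any effect on inflammatory signalling. Here, however, the number of active cells matches the controls throughout, and output per cell is specified, so that concern does not apply.

The Griess reaction measures nitrite rather than nitric oxide itself, and RPMI-1640 contains substantial nitrate. That would create a large background if a nitrate reduction step were included, but the ordinary Griess reaction does not detect nitrate. The small contributions from medium colour and serum are removed by a matched blank. Some nitric oxide also ends up as nitrate, but this changes the percentage only if treatment appreciably shifts the fraction recovered as nitrite. There is no particular reason to expect a large shift in the same medium with the same cell numbers.

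Direct interference by zearalenone is also unlikely to matter. It has essentially no absorbance near 540 nm, and although its phenolic ring could in principle react with nitrosating or diazonium species, it would have to compete with a large excess of Griess reagents. In the ELISA, it is diluted and then washed away before colour development, while dilution into range prevents saturation from hiding a difference.

The 50 µM wells should therefore read about 50% of stimulated control for nitrite and about 100% for interleukin-6, after blank subtraction and correction for dilution. That pattern would indicate reduced nitric oxide output per cell with interleukin-6 secretion preserved.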